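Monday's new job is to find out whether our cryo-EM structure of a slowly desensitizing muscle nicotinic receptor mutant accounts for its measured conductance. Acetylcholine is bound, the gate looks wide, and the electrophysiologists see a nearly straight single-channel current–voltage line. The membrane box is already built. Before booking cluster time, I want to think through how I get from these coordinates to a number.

A wide gate tells me nothing about how cations reach it. If the extracellular fenestrations are cramped, clamping this model could bend that straight line and lose most of the inward current. I therefore need roughly a microsecond per replicate of unrestrained backbone motion at zero field, with acetylcholine gently held. I'll choose two or more late, still-open snapshots once the fenestrations stop changing, then clamp each backbone there at 5 kcal/mol/Å² and apply voltage. The approach is only lightly tested, so I'll judge inward and outward slopes separately against the recordings.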